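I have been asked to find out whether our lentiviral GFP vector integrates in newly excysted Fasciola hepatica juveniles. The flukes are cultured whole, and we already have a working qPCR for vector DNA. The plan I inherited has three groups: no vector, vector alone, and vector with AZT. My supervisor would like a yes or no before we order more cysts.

This plan assumes that AZT works inside a fluke. In intact schistosomula, antiretrovirals can leave provirus signal unchanged despite sequence evidence of integration. Substituting nevirapine is no dependable remedy, although it needs no activation. That evidence is narrow and may not extend to Fasciola, so I must test sensitivity here without letting it decide my answer.

I will add a group receiving the same dose of DNase-treated vector after two hours at 65°C. Its early and late cDNA should sit near background at 24–48 hours, well below the active group.

Intact particles could deliver DNA that never integrates, so I also need vector–genome junctions. I will keep reads with the vector end and at least 30 uniquely mapped fluke bases at mapping quality 30, remove duplicates, and merge sites within 250 bases. Those where the long terminal repeat's final CA meets host DNA get a separate count.

Mammalian cells will tell me whether my stocks work. If heating abolishes the fluke signal and authentic junctions appear, my answer is yes, whatever AZT does.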